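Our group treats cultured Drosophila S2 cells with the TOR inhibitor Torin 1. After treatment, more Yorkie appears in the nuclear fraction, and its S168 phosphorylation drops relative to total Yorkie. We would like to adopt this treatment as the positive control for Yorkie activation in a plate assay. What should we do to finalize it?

Measure Yorkie-dependent transcription before adopting this control. In the wing pouch, TOR inhibition produces both of your changes while Yorkie's enhancer binding and output fall. The evidence is limited and the pattern varies by tissue, so your cells need their own test.

1. Compare Torin with vehicle using several target transcripts and a minimal Yorkie-responsive diap1 enhancer reporter. Measure reporter RNA, since TOR inhibition also reduces translation, and include unrelated genes.
2. Knock down Yorkie and retain only readouts that decrease.
3. If transcription contradicts your blots, measure diap1 enhancer occupancy by chromatin immunoprecipitation, with IgG, an unrelated locus and knockdown cells as controls. Enrichment may be modest.

Do not substitute DIAP1 protein and a bantam sensor. TOR can uncouple these from Yorkie too: its hyperactivation in discs lowers DIAP1 and bantam while reporters stay level.

Accept Torin only if Yorkie-dependent transcription rises. If it falls, Yorkie is less active despite being nuclear. Warts knockdown is a more direct positive control, and you can validate it on the same plate.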